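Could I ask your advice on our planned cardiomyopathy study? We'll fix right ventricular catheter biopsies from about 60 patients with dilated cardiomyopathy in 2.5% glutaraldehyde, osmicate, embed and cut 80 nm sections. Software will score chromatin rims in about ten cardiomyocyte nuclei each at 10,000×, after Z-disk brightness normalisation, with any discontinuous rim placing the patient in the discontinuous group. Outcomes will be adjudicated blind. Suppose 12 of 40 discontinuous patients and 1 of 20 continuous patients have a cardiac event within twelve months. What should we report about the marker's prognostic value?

I start with risks of 30% and 5%, a sixfold ratio. If that later proved wrong despite brightness normalisation and blind adjudication, where would I look?

My first suspect would be sampling, which neither control sees. An 80 nm section shows roughly a hundredth of a nucleus's thickness, and one broken rim decides the group. If every nucleus had a 10% chance of looking broken, about 65% of patients would be classed as discontinuous by luck. But those patients would have the same event rate as everyone else. Sampling error unrelated to outcome generally weakens an association, so it could misclassify individuals without being a good explanation for this gap. To create the gap systematically, patients heading for events would need substantially more nuclei scored, or consistently worse tissue handling. With about ten nuclei each and a common protocol, I think that unlikely.

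Next I would ask whether broken rims simply mark more advanced disease. That is plausible, and it would leave the marker prognostic while limiting what it adds to ejection fraction or natriuretic peptides. Thirteen events cannot support much adjustment, so I would leave that claim open.

Finally, I notice how much rests on the single event in the continuous group. Fisher's exact test gives roughly p = 0.04, but an approximate 95% interval for the risk ratio runs from about 0.8 to 40. An overestimated effect is the likeliest way this study would disappoint later.

I would report that discontinuous rims were associated with more twelve-month events, 30% versus 5%, with the size of the effect very uncertain. Sensitivity is 92%, specificity 40%, positive predictive value 30% and negative predictive value 95% (roughly 75–100%). I would call it a promising prognostic marker, mainly for identifying lower-risk patients, that needs independent validation before it guides care.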